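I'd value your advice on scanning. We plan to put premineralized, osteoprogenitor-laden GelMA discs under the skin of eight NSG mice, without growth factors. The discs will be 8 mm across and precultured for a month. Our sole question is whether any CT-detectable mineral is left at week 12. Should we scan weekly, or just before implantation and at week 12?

A long gap between measurements does invite trouble, because early events can be erased within it. A weak T cell receptor, for instance, can match a strong one on an activation marker by morning, hiding its slow start. In implants like yours, with no BMP-2, mineral can be visible for three weeks and resorbed after about five, so a late scan may miss it completely.

But that misleads only someone who needs the early mineral or draws conclusions about it. You are asking what is left at the end. If resorption empties the discs, "none" is the correct answer, and no intervening scan could change it.

Take the second option. Scan before implantation and at week 12 with the same threshold, and report how many discs still contain detectable mineral.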